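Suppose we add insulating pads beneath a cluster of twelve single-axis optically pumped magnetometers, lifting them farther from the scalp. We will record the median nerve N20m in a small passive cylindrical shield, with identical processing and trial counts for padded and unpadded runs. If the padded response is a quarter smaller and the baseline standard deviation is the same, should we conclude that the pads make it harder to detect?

Distant interference is nearly uniform across a small array. Write the channel readings as y = s + Nb + e, where s is brain signal, each row of N gives a sensor's orientation, b is the uniform field and e is other noise.

Least squares estimates b as N⁺y, using the pseudoinverse. Subtracting the fitted field leaves (I − NN⁺)y. This is first-order homogeneous field correction, which removes Nb along with any part of s that looks uniform.

Now define signal-to-noise ratio as SNR = |peak mean − baseline mean| / baseline standard deviation. Scaling the response by a and the noise by c scales SNR by a/c. Applied after reference regression in a setup like this, the correction roughly halves the sensor N20m, but c is generally smaller than a, so SNR rises. That is when a shrinking response misleads.

Here, however, processing is identical and baseline noise is unchanged. With a = 0.75 and c = 1, SNR falls by a quarter, whatever caused the shrinkage. Accept the ordinary reading, and prefer the unpadded mounting for detecting the response.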